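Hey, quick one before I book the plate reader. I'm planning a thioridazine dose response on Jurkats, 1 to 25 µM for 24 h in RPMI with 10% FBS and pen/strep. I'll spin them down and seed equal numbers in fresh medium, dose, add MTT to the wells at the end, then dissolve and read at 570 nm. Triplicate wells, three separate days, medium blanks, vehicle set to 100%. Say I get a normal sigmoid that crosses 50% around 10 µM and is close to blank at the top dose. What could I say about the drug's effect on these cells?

MTT reports the total reducing activity in a well, which depends on both the number of living cells and their metabolism. The first question is therefore whether growth arrest alone could produce this curve. Jurkats double roughly once a day, so complete arrest for 24 hours would leave about half the vehicle signal. Arrest could contribute substantially around 10 µM, but it cannot explain a nearly blank well at 25 µM.

A second possibility is that living cells simply reduce less MTT. Thioridazine is a cationic amphiphile that can disturb mitochondria and lysosomes, so metabolic suppression could shift the midpoint. To explain the top dose, however, the cells would have to survive a day of treatment with almost no reducing activity. Extensive death is much more likely for a membrane-active drug at this concentration.

Optical or chemical interference is a small concern. Thioridazine itself absorbs negligibly at 570 nm, and any direct reduction of MTT would add signal, which the nearly blank top dose argues against.

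The result would support saying that thioridazine reduces Jurkat viability, as measured by MTT, in a dose-dependent manner, with an IC50 of about 10 µM at 24 hours in 10% FBS and almost complete loss of viable-cell signal at 25 µM. The top dose is very probably cytotoxic. The midpoint does not necessarily mean that half the cells died, and the curve does not identify a death pathway or drug target. Annexin V and propidium iodide staining with cell counts would quantify killing if that claim is needed, but the plan is suitable as it stands for the dose response.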